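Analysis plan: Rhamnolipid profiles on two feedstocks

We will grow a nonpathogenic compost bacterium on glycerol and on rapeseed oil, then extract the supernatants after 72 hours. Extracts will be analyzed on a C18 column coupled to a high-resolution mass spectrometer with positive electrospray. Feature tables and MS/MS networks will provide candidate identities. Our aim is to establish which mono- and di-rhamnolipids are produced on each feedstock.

Chromatographic separation will decide which candidates are counted. Mono-rhamnolipids can apparently acquire rhamnose in the source, giving ions with valid di-rhamnolipid formulas and network connections. Accepting every annotation could inflate the inventory, and automatically collapsing pairs onto the heavier ion could remove real products.

We will first verify that the gradient resolves mono- and di-rhamnolipid standards. For every same-chain pair differing by 146.0579 Da, we will then overlay ion traces. Both members will count only when each has its own peak, with the di-rhamnolipid expected earlier. A dominant lighter ion with an exactly coeluting weak partner will be provisionally assigned as one mono-rhamnolipid.

Because the addition mechanism is inferred from limited evidence and sugar loss is also possible, we will check retention against the standards and inject pure mono-rhamnolipid at sample-like concentration to look for the heavier ion.

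Chains will be assigned from MS/MS of accepted compounds, which will remain putative without a standard or NMR. Coeluting partners will be tabulated as probable source artifacts. Nondetection will not be interpreted as inability to make di-rhamnolipids.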